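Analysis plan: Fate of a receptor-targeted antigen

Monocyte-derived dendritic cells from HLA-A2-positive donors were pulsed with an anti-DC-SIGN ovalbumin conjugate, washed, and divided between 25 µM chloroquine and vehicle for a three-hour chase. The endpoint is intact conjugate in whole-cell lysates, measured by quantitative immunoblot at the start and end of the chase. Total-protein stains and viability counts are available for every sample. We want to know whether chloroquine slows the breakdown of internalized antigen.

The analysis will be an ordinary paired comparison. We considered whether it also requires surface MHC-I measurements. These are needed when processing is inferred from CD8 T cell activation, because chloroquine can reduce HLA-A2 without disturbing the response to abundant minimal peptide. Here the blot detects the antigen itself. Its signal does not depend on display by HLA-A2, so neither allele staining nor peptide titration is required.

Bands within the linear detection range will be background-subtracted and normalized to total protein. For each donor and treatment, the fraction remaining will be the three-hour signal divided by the starting signal. Because the cells were divided after loading, initial uptake is shared between treatments.

We will subtract the vehicle fraction from the chloroquine fraction within each donor and report the mean difference with its 95% confidence interval. Technical replicates will be averaged first, and viability will be reported alongside.

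Greater retention with comparable viability will be read as slower antigen breakdown under chloroquine, consistent with degradation in acidic compartments.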